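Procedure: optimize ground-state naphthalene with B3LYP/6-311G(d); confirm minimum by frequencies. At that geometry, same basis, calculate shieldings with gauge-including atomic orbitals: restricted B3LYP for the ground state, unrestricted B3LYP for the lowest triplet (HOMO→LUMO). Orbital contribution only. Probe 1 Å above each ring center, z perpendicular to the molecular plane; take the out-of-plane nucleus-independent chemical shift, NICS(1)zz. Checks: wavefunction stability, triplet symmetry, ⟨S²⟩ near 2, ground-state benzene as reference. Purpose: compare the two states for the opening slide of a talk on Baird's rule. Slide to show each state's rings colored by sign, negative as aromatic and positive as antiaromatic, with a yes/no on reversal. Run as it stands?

The required result is the sign of NICS(1)zz in each state, so a weakness matters only if it could change a sign or its meaning.

The first consideration is the identity of the triplet. The lowest triplet of naphthalene is dominated by the HOMO→LUMO excitation, and neither orbital is degenerate, so a single unrestricted determinant is a reasonable description. The stability, symmetry and ⟨S²⟩ checks cover convergence to a wrong or badly contaminated state.

The geometry is that of the ground state, making the triplet vertical. Relaxation would change bond lengths and the size of the response, but Baird's rule concerns electron occupation and applies without relaxation. A shared geometry also isolates the electronic change.

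Next, the probe must report ring currents. Unpaired spins could add a hyperfine shift unrelated to aromaticity, but only the orbital contribution is taken. The zz component at 1 Å reduces the σ contribution to a few ppm, against an expected π response of tens of ppm. Each probe also senses the neighboring ring, but the two rings are equivalent by symmetry and share a ten-electron perimeter, so there are no distinct local characters to confuse. Benzene will expose an axis error or a failure to negate the shielding.

Finally, the method could exaggerate the triplet response. Excitation opens low-energy, rotationally allowed transitions from HOMO−1 to the vacated HOMO and from the occupied LUMO to LUMO+1. These drive a paratropic current whose strength depends on small orbital gaps, and hence on the functional. Changing those gaps moderately would alter the magnitude without reversing the current, however, and the slide shows no magnitudes. A larger basis would likewise be expected to move the values by far less than their distance from zero.

None of these risks threatens a comparison of signs. The expected result is negative for both ground-state rings and positive for both triplet rings, giving a yes on reversal. Run the procedure as it stands.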